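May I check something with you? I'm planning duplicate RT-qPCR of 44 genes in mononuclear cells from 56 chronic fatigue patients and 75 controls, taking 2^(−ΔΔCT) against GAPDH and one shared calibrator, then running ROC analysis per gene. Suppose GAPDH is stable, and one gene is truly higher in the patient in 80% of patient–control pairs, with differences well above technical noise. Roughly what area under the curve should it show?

I'll begin with what the area measures: it is the probability that a randomly chosen patient has a higher value than a randomly chosen control. Here there are 56 × 75 = 4,200 pairs, and 80% is 3,360 of them. So I need to ask whether anything in the procedure reorders those pairs.

I wonder first about the calibrator, since any error in it enters every result. But for a given gene, it subtracts the same number from every ΔCT, which multiplies every final value by the same positive factor. If it were off by a whole cycle, all the values would double or halve, and not one pair would swap. The exponential also preserves the expression ranking, and with GAPDH stable, normalisation just corrects for input.

Then I think about whether the measurement could blur the ranking. For roughly normal log expression, 80% corresponds to a separation of about 1.2 standard deviations. If the spread between people is roughly one cycle, I'm comparing a 1.2-cycle shift with perhaps 0.2 cycles of technical noise, which lowers the area by less than 0.01. A transcript running out near cycle 35 or beyond would give dropouts and ties, but that doesn't fit differences well above noise. The roughly 12,000 reactions will need many plates, so I'd mix patients and controls on each, though typical run shifts of a few tenths of a cycle are also small beside that separation.

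I therefore expect an area under the curve of about 0.80, and the shared calibrator has no effect on it. With these group sizes, the sampling standard error is roughly 0.04, so an observed value between about 0.72 and 0.88 would be unsurprising. I'd just make sure the software treats higher expression as indicating a patient, since reversing the direction would give 0.20.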